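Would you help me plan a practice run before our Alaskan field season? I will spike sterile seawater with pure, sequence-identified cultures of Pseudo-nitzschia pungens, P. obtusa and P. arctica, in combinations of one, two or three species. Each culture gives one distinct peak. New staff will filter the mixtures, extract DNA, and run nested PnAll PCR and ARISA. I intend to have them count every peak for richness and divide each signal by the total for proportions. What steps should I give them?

Your calculation is right for these mixtures, and the staff can count every peak.

The time to worry about that approach is when you run natural Alaskan seawater or sea ice. There, nested PCR with these primers also amplifies Fragilariopsis oceanica, whose common 190 bp peak adds a false species and reduces every Pseudo-nitzschia proportion. That requires F. oceanica DNA in the sample. Your bottles contain sterile seawater and identified pure cultures, so no other genus is present as template. Each culture also gives just one peak, which makes the peak count a species count.

Here is the procedure I would hand out.

1. Record which cultures go into each bottle, so that each profile can be compared with its known species list.

2. Filter, extract and amplify the mixtures as planned, and run the products for fragment sizing.

3. Calibrate the sizes against sequenced products from your cultures. Raw readings can fall about 4 bp short, which could confuse someone matching peaks to names. Work at 1 bp resolution.

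4. Match each peak to its culture. Expect P. pungens at 142 bp, P. obtusa at 147 bp and P. arctica at 178 bp.

5. Count all the peaks in a profile and enter that number as its detected richness.

6. Add up all the peak signals, and divide each by that sum. If three peaks had signals of 500, 300 and 200 units, for example, their proportions would be 50%, 30% and 20%. Record these as shares of amplified ITS1 signal.

7. Compare the species detected with the list for that bottle.

There is no need for a second calculation restricted to confirmed species, because it would use exactly the same peaks. Have each trainee hand in one table per mixture, with every peak included in both the count and the denominator.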